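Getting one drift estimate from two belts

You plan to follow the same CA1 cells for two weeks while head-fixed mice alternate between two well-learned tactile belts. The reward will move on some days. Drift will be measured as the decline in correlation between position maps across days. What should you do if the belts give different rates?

Most people would add training on the later belt and then average the rates. That may leave the difference untouched. In one tactile-belt system at least, fields on the belt learned second are biased toward following the reward, and remain so after matched training. A field that follows a moved reward lowers the map correlation, so it can be mistaken for drift. Reports from other labs vary, which makes a direct check on your treadmill necessary.

Sort sessions by learning order and confirm similar fixed-reward experience, around 700 laps per belt. Then measure anchoring within a single session on each. For a 180 cm loop, move the reward 90 cm between two 100-lap blocks. Fields displaced by 0–15 cm have stayed, those at 75–90 cm have followed, and the rest are intermediate. List these shares for every mouse, along with cells missing a field in either block. In new cohorts, swap the starting belt for half the animals.

If the trained second belt still favours the reward, report a drift curve for each belt, calculated between sessions with the same reward position.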